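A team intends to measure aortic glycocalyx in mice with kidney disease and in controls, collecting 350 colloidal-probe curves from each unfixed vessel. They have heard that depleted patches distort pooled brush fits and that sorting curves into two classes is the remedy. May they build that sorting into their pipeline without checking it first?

They should check first, and following the data from force curve to average shows why.

The probe compresses both coat and cell. The cell is described by F = (16/9)E√R δ^(3/2), where R is probe radius and δ is indentation. Fitting near contact gives a shallow modulus, and fitting near maximum load gives a deep modulus and contact position Z₀. With deflection d and piezo position Z increasing toward the tissue, the deep fit implies a separation h = Z₀ − Z + d + δ.

That separation is attributed to a brush through F = 50k_BT R N^(3/2) L exp(−2πh/L), fitted over 0.2 < h/L < 0.9, with thermal energy k_BT, grafting density N and length L. Covered sites return long lengths and deep moduli near 1 kPa. Depleted sites return about five times that modulus and a short length, which in all likelihood comes from the cell stiffening with depth, though remnants of coat may add to it.

For covered fraction f, it follows that

mean L = f × L(covered) + (1 − f) × L(depleted).

A fall in f therefore resembles thinning, which is the reason to estimate f and L(covered) separately.

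However, this assumes two kinds of site that differ in glycocalyx. Young, healthy aorta can be almost fully covered, and a two-class fit can split even a single population. The team should therefore plot log deep modulus against log L. If two clusters emerge, paired tissue digested with hyaluronidase (5 U/ml, 2 h) should show more short, stiff curves around similar centers. Otherwise, staining must precede any claim of depletion.

For clusters that pass, one reasonable classifier is a two-component Gaussian mixture on those logarithms, using the best of 1000 random starts of up to 500 iterations. Each curve joins its more probable component. Cell stiffness could then come from deep fits on covered sites and shallow fits on depleted ones.

The pipeline should pool a single long, soft cluster, and try sorting only after two pass the check, reporting f alongside covered-site L and N.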